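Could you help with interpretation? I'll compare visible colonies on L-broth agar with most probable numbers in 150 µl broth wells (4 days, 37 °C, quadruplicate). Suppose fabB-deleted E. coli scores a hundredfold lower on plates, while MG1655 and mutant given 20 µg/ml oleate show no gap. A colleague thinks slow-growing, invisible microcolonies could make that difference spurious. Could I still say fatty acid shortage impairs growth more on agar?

Your colleague's microcolonies may exist, but both methods demand substantial growth. A visible colony and a turbid 150 µl well each need roughly millions of cells. If a single cell gets there in broth within four days but stays microscopic on agar, its growth is more impaired on agar. Microcolonies would only undermine a claim that the cells died or never divided.

I also considered what else supplies or removes fatty acid. Oleate carried over from the starter could feed the wells, but it should be negligible at the dilutions that determine your most probable number, and using the same dilution series gives both formats equally provisioned cells. Traces in L-broth are common to both. Agar itself could restrict access to those traces or contribute inhibitory impurities, but MG1655 and the oleate rescue exclude general plating toxicity or spreading damage. Any remaining sensitivity depends on fatty acid shortage, so it would be a mechanism for your result.

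So yes, a hundredfold gap is well beyond the few-fold uncertainty of quadruplicate most probable numbers. I would say that fatty acid shortage, specifically of unsaturated fatty acids here, impairs visible colony formation on L-broth agar much more than growth to turbidity in broth.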